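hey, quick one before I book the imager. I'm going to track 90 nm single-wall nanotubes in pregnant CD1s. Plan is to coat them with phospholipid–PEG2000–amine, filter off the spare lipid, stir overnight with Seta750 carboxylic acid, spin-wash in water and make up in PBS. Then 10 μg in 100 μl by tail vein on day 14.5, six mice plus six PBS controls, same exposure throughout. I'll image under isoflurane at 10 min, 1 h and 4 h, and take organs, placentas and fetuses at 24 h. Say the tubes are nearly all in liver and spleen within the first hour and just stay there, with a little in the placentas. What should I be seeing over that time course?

With that prep, you probably won't see the tubes at all, even if they go exactly where you say. I'd expect either little above the PBS controls or an early, diffuse signal that fades as free dye is excreted, probably showing in the bladder and perhaps the liver and gut. At 24 h the organs could look nearly blank while still holding the tubes.

The trouble is the labelling step. A carboxylic acid won't form an amide with your PEG-amine just by stirring overnight; it needs activating. Most of the dye will leave in the spin washes. Whatever remains will be held by charge or adsorbed to the carbon, where it tends to be quenched, and salt and plasma proteins can then pull it off. So dye going its own way is a real problem here. A glowing liver could be dye being cleared, and a placental or fetal signal wouldn't show that tubes had got there.

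Use the NHS ester of Seta750 in amine-free buffer at about pH 8, or activate the acid with EDC/sulfo-NHS. Wash until the filtrate is clean, check that fluorescence stays with the tubes after incubation in serum at 37 °C, and add a free-dye group. Properly labelled tubes should give an upper abdominal signal that builds over the first hour and persists, with bright liver and spleen and faint placentas at dissection. I'd hold the booking until the conjugate passes that serum check.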